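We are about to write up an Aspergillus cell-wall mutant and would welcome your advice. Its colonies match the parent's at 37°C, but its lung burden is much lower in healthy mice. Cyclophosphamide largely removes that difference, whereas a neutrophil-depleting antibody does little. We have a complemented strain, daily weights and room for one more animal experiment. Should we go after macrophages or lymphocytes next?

Before choosing, find out whether the mutant tolerates 38°C. Healthy mice come close to that every night, and cyclophosphamide can cool them by roughly 1°C, which could explain why only the drug helps.

Run all three strains at 36, 37, 38 and 39°C, plus your usual culture temperature, in liquid and as dilution spots. Confirm the medium is within 0.2°C of target. Over three independent runs, look for a falling mutant-to-parent growth rate ratio that complementation repairs, then narrow it down by half degrees.

If you find one, spend your animals on vehicle, drug, and drug with warming to vehicle core temperatures. Monitor temperatures day and night, starting before dosing. In each arm, take mean log10 parent burden minus mean log10 mutant burden. If warming reopens the gap, cooling is implicated. If it stays closed, pursue immunity or other drug effects.

This explanation is not firmly established, and your antibody result does not exclude neutrophils. Check how completely they were depleted.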